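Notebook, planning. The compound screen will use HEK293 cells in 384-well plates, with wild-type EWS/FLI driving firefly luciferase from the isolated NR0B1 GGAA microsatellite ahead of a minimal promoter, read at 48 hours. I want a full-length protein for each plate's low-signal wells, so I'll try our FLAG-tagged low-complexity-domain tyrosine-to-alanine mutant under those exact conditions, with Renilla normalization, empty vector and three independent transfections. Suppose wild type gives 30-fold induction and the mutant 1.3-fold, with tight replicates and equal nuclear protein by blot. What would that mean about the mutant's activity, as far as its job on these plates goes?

A 1.3-fold signal against 30-fold leaves the mutant with about one percent of the wild-type increase over empty vector. Before relying on that, I should consider whether it could look inactive for a trivial reason. Poor expression or exclusion from the nucleus would be the obvious ones, and equal nuclear protein argues against both. Tight results from three independent transfections also make a failed delivery implausible.

Normalization could mislead me if the mutant raised Renilla and thereby depressed the ratio. It would have to do so by more than twentyfold relative to wild type to account for this gap, which is hard to credit with matched protein levels and would be glaring in the readings I already collect. The biology also makes sense, since those tyrosines support the self-association and cofactor recruitment that drive activation from GGAA repeats.

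The more interesting question is whether the mutant keeps activity elsewhere. It retains its ETS DNA-binding domain, and it might behave differently at a single high-affinity site, at native chromatin or in Ewing sarcoma cells. An isolated microsatellite in HEK293 cannot establish that the protein is dead in all those settings. But none of them is on my plates. The low wells need only give a reproducible floor with this reporter, in these cells, at 48 hours, and I will have tested exactly that. For the same reason, I need not settle whether it fails at occupying the repeat or at activating once bound.

Does the remaining 0.3 above baseline matter? Even if real, it barely changes the usable window, which is about 23-fold between wild type and mutant. Anchoring the bottom of the scale there would shift calculated inhibition by roughly one percentage point, too little to alter sensible hit calling.

I would read the mutant as essentially inactive in this assay, with high confidence, and use it as the full-length low-signal control on every plate. That job calls for no further characterization.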